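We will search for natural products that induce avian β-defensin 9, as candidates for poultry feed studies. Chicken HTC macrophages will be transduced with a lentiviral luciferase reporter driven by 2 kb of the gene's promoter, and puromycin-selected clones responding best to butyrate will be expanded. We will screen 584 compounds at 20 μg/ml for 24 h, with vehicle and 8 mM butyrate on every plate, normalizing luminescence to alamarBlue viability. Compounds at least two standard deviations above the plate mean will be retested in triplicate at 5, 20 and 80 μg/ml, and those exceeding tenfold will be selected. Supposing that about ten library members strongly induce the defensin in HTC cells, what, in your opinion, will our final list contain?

If your list proved wrong despite good vehicle and butyrate wells, I would trace the failure to the reporter standing in for the native gene. Choosing the best butyrate responders could favour silenced integrations that any chromatin-opening compound releases. However, native β-defensin 9 is itself strongly induced by histone deacetylase inhibition, so those compounds will probably be true inducers too. Luciferase stabilisers could also pass unnoticed, but usually give rises of a few-fold, short of your tenfold cutoff. For artefacts to dominate, they would have to clear that cutoff more often than your ten real inducers do, which seems unlikely.

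The other route is a toxic compound shrinking the alamarBlue denominator. Dying cells generally lose luciferase as well, and checking raw luminescence across your three doses would expose an inflated ratio.

I expect a short list, roughly five to ten compounds, consisting mostly of real inducers and probably enriched for chromatin-acting agents, with perhaps one or two reporter-only hits. You may miss inducers that need elements outside the 2 kb, are toxic at 20 μg/ml, or share a plate with a very strong hit. Go ahead, and confirm the finalists by RT-qPCR in parental HTC cells before feed studies.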